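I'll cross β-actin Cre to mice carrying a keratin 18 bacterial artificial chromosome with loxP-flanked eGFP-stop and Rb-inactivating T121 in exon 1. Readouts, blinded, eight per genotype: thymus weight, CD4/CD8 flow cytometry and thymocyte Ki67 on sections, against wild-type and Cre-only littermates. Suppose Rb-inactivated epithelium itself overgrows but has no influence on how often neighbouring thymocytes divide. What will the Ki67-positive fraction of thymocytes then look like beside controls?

The Ki67-positive fraction of thymocytes should be about the same as in wild-type and Cre-only littermates, even if the thymus is much heavier.

Although β-actin Cre removes the stop cassette throughout the body, T121 is still transcribed under keratin 18 control. Rb is therefore inactivated in keratin 18-expressing epithelium and remains functional in thymocytes. If that epithelium has no influence on their division, they will cycle as usual. An expanded epithelium can house more thymocytes, raising the total cell count and the number of Ki67-positive cells together without changing the proportion.

Could dividing epithelial cells be mistaken for thymocytes on sections and inflate the score? They would have to make up a substantial share of the nuclei counted. Thymocytes normally outnumber epithelial cells by very roughly a hundred to one, so even a severalfold relative expansion adds little to a count in lymphoid areas. Epithelial nuclei are also larger and paler, and any solid epithelial patches would be easy to recognise and leave out.

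Expect the usual pattern in all three genotypes, with heavy labelling in the cortex, especially beneath the capsule, and much less in the medulla. Score cortex against cortex and medulla against medulla, treating each mouse as one observation. The eight values per genotype should overlap, with any overgrowth showing up in thymus weight and in the epithelium itself.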